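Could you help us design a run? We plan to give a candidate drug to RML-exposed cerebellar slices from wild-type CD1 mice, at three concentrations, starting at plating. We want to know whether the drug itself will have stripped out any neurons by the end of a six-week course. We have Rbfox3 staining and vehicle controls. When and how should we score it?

Six weeks in wild-type tissue caught my eye, because an early reading can make slow damage pass for none. These slices show prion-induced loss only from about day 140, so a test of protection needs days 140–168.

However, that delay misleads only when the answer depends on what happens after the harvest. You are asking what the drug has done by week six. Your slices may well degenerate months later, but that cannot change their condition on day 42. Fix them then, average Rbfox3 area over three granule-layer fields per slice, and compare each concentration with the infected vehicle controls.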